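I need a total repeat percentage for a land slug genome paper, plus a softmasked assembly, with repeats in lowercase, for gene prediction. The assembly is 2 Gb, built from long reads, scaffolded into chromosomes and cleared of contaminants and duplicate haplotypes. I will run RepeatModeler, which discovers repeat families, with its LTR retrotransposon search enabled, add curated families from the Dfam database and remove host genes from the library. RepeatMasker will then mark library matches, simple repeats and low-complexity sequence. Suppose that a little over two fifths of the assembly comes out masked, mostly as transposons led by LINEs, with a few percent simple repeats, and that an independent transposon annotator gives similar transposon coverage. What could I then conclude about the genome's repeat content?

A little over two fifths of 2 Gb is somewhat more than 800 Mb of recognized repeats. Could that be inflated? Duplicate haplotypes can make unique sequence look repeated, and large gene families can enter a repeat library, but both have been removed, along with contaminants. I see little reason to suspect overcounting.

Could many transposons have been missed? Long reads span most insertions, the structural search helps recover LTR elements, and discovery from the assembly itself compensates for thin mollusc coverage in Dfam. Very old copies will have decayed beyond recognition, as in any genome. With a second annotator agreeing, I trust the figure for recognizable transposons.

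But what happens to repeats that are not transposons? RepeatModeler screens out tandem repeats during discovery so that they do not swamp its search for interspersed families. That also tends to keep satellites out of the library. Would RepeatMasker recover them anyway? Its simple-repeat search targets short motifs, so an array with a unit of fifty or several hundred bases generally needs a library match. Such units need not be low in complexity, and satellites evolve too quickly for Dfam's families from other animals to help much. They could therefore be correctly assembled and still remain in uppercase.

Does the independent annotator rule that out? No, because a transposon finder would overlook the same arrays. Nor does a few percent of simple repeats limit the abundance of longer units. Every 100 Mb missed would add five percentage points, and nothing here measures that amount.

I would conclude, with good confidence, that recognizable transposons, led by LINEs, make up most of the masked sequence, but that two fifths is only a lower bound on total repeat content. The shortfall could be substantial, though I cannot tell its size. Before quoting a total, run Tandem Repeats Finder across the unmasked assembly with periods up to 2,000 bases, then merge its intervals with RepeatMasker's, counting each base once, for both the percentage and the softmask.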